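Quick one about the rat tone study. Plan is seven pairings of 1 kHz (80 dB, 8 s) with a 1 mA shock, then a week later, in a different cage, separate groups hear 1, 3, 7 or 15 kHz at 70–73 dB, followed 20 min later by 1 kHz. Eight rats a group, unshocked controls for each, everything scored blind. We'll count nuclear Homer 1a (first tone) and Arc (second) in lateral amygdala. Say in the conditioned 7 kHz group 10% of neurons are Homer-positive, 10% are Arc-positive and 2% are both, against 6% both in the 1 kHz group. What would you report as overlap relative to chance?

A neuron activated by the first tone begins transcribing both genes. Its nuclear Arc signal appears within minutes and has largely cleared by the second tone, while the Homer 1a signal emerges at around 25 to 30 minutes. Provided brains are collected about five minutes after the second tone, each marker reports its intended episode.

That neuron also experiences the transfer, the new cage and the wait, which could label some cells regardless of tone. This matters because overlap of just one extra percentage point separates the 7 kHz result from chance. Shared background or greater excitability could supply some of that excess, and the unshocked controls help gauge it. It would not readily explain the threefold difference between conditioned groups handled identically.

Always conditioning to 1 kHz also leaves open an effect of the particular frequencies. Acoustic tuning would have to reproduce the pattern without learning, which the matched unshocked groups directly test. It cannot alter the chance calculation, and only limits extension to other training frequencies.

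Chance overlap in the 7 kHz group is 10% × 10% = 1% of neurons, so the observed 2% should be reported as twice chance, or one percentage point above it. Equivalently, 20% of Homer-positive neurons are also Arc-positive, against 10% expected. The 1 kHz group's 6% is six times chance if its two labelling rates are also 10%, and otherwise needs its own denominator. These ratios should be calculated per rat and shown beside the unshocked values.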